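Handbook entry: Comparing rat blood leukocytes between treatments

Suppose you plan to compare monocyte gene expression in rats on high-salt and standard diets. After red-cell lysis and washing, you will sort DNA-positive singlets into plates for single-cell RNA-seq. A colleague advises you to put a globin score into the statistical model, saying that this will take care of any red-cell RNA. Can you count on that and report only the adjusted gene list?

No. How much the adjustment helps has not been established. Fitting the model both ways does show which findings are sensitive to it, so make that comparison. In mouse blood, a large minority of wells can carry haemoglobin transcripts after this kind of preparation, which is reason enough to measure them in rats.

1. Leave some wells without cells on each plate, so that you can see the background.
2. Find the adult alpha- and beta-globin genes in your rat annotation. For each well, average log(normalised counts per million + 1) across them. Record raw globin counts and their share of all counts too, because a positive well may hold only a trace.
3. Plot these by rat, plate and diet. A large globin share concentrated in one group could pass for a salt effect.
4. Inspect the no-cell wells. Counts resembling those in occupied wells call for background correction and cleaner handling. Clean blanks still allow for free RNA in the sorted droplet. If only some occupied wells are heavily affected, try excluding a rat erythroid marker at the next sort, as an unproven first measure.
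5. If globin is negligible or limited to a few wells, proceed with ordinary quality control. If it is common and substantial, retain wells with a clear leukocyte identity and enough non-globin counts, since dropping every positive well could sacrifice much of the experiment.
6. Build the covariate from your own score histogram. Divide it at any valleys, or leave it continuous if there are none. The tiers are not counts of red cells.
7. Test the diet effect with and without the covariate, and then in globin-free wells alone, which gives a check that does not rely on the adjustment. Report genes whose direction and approximate effect size hold in all three, and leave the others out of your firm conclusions.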